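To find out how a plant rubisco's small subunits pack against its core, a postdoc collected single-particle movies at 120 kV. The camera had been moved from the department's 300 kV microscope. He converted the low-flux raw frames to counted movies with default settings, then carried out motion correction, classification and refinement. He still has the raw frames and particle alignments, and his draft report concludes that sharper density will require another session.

The conclusion is premature, because these frames probably hold more detail. Ordinary counting assigns every electron to an intensity-weighted centroid. At this voltage, roughly a quarter of events may be large, with weak outlying charge, probably from backscattering, that displaces the centroid. Their brightest pixel locates them better, and retaining their whole footprint works best. I recommend this revision.

1. Gain-correct and threshold the sparse frames, then join connected pixels into events.
2. Build a map for each event size, with equal event counts and the same particles and alignments. Set the cutoff where the half-map Fourier shell correlation (FSC) worsens sharply, trying five pixels first.
3. Leave events below the cutoff at their sub-pixel centroids.
4. For every other event, add 1/N to each of its N pixels. This is the essential change, since it suppresses fine-scale noise from poorly located electrons. You can tune the shares as I^p/ΣI^p, with I the pixel intensity, but start with the uniform p = 0. Extra weighting adds little.
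5. If your format accepts only points, store and flag the brightest pixels of large events. Before summing, multiply their image's Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC) at equal counts.
6. Using all events and fixed alignments, plot the new SNR divided by the original SNR against spatial frequency. Knife-edge estimates can be too unstable for this check.
7. Repeat processing from motion correction onward. Resolution may barely move with the old alignments, but cleaner images also align better.

The supporting evidence comes from a single detector model, so use steps 2 and 6 to verify the cutoff and ranking. Chromatic aberration may still limit the map. At 300 kV, expect little benefit, and do not spread every event.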